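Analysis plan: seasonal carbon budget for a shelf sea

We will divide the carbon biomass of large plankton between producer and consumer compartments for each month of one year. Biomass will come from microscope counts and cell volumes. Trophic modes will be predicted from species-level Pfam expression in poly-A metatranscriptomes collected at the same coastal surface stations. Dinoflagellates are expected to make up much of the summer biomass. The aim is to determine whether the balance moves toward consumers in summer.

A trophic call moves a species' entire biomass between compartments, so the budget will be calculated under two binning references. In North Sea plankton of 50–250 µm, at least one dinoflagellate is phototrophic throughout with EukProt but heterotrophic from May to September with extended PhyloDB. A budget built on one reference could therefore contain a summer transfer that the other would erase. We will test whether this applies at our stations.

1. We will bin the same assembly against EukProt and PhyloDB extended with local species, after confirming that both include our main biomass contributors. Both runs will use identity above 90%, adopted as a practical setting.
2. Profiles will be restricted to the model's selected Pfams, with missing values set to zero and the training scaler applied. Those expressing more than 800 selected Pfams will be classified, and monthly majority calls taken.
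3. Calls will be compared in each sample with two classifiable bins. Where they differ, both will be retained and the mode left unresolved.
4. Each call will be checked against known biology and summed expression for photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy. This includes matching calls, since blooming Phaeocystis comes out heterotrophic under both references while expressing photosynthesis and carbon fixation transcripts. Because the totals depend on the binning, they will serve only to flag conflicts.
5. For each month and database, the consumer share will equal the biomass of species called heterotrophic divided by total biomass. Any mixotrophic calls will be tabulated separately. Alongside both budgets, we will show how much biomass has disputed, conflicting or unavailable calls.

We will report a predicted summer move toward consumers from trophic switching only if the responsible switches appear under both references and fit pathway expression. If the move depends on disputed biomass, we will publish both budgets and declare the seasonal balance unresolved.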